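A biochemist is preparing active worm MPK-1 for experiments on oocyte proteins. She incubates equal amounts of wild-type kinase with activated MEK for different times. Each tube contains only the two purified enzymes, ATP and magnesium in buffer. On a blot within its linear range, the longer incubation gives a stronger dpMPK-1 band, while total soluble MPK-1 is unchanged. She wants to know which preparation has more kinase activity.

The usual approach equates more diphosphorylation with more output, which can fail when a mutation also changes what lies downstream. To see why, write output roughly as Y = cP, where P is dpMPK-1 at the relevant location and c describes how effectively it produces the response. An antibody reports only P.

In a gonad, losing a substrate that also supplies negative feedback might raise P while lowering c. This is one unproven explanation for why rskn-1 loss brightens the loop yet suppresses activated Ras and enhances weak mpk-1. Location also matters, since Ras-driven small oocytes are linked to early pachytene. Such mutants, like the disputed lip-1, require regional scoring and sensitized crosses.

These tubes, however, contain only purified enzymes. There are no regions or downstream effectors to differ, and the kinase is identical, so c is shared under the same assay conditions. Therefore Y₂/Y₁ ≈ P₂/P₁.

She should subtract background, divide each dpMPK-1 band by total MPK-1, and compare the ratios. The longer incubation gives the more active preparation.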